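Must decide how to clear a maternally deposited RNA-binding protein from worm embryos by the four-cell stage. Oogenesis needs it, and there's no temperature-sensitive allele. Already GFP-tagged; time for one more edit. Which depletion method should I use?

I'd add an auxin-inducible degron (AID*) to your GFP allele, cross in a germline TIR1 driver such as sun-1p::TIR1 or mex-5p::TIR1, and give adults a short auxin pulse. Don't assume gld-1p::TIR1 will substitute, since it acts mainly in the distal germline and may leave the embryo's supply intact. Oogenesis proceeds normally until you treat, and depletion can reach every blastomere. The catch is that the protein also disappears from the gonad, so you need to collect embryos from oocytes that were nearly finished when treatment began.

Put young adults on 1 mM auxin plates, or 4 mM if depletion is slow, and dissect at 30, 60, 90 and 120 minutes. Many proteins are largely gone within an hour, and fertilization to the four-cell stage takes about another hour. Use the shortest exposure that brings four-cell GFP down to the level of untagged embryos. Look at P2 and its granules separately, since a residual pool there is easily lost in an average. Include untreated animals and auxin-treated animals without TIR1, and check that meiosis and the first division look normal, as defects there could reflect damaged oocytes.

If even a short pulse harms oocytes, treat dissected one-cell embryos instead. The eggshell limits uptake, so use TIR1(F79G) with the eggshell-permeable analog 5-Ph-IAA-AM, starting around 50 µM, and check that it acts fast enough. The same degron works with either TIR1, so this costs only a cross. That version also has less drug-independent degradation, which helps if your strain is subfertile untreated.

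A ZF1 tag is the better choice if you only need somatic loss and can accept slightly later clearance. Endogenous ZIF-1 spares oocytes and needs no drug, but degradation is only getting under way around the four-cell stage, and the germline blastomere keeps the protein. I'd avoid RNAi or a germline-wide GFP nanobody degrader, since both would remove it during oogenesis.

Put the degron at the exposed end of the GFP and leave the native 3′ UTR intact, so you preserve the maternal expression pattern. Start the TIR1 cross as soon as the edit is verified.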